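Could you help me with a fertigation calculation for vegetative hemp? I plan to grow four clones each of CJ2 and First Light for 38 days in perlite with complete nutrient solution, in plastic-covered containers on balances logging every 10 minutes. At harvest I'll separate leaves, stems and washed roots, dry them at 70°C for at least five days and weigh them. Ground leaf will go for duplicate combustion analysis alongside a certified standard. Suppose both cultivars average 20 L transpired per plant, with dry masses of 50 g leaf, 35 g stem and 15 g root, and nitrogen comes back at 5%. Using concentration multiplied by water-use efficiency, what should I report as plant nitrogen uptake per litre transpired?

Your 5% is a leaf concentration, but the water-use efficiency you would multiply it by is for the whole plant: 100 g over 20 L, or 5 g/L. The product, 250 mg N/L, assumes that stems and roots are as rich in nitrogen as leaves.

That would matter little if leaves made up nearly all the mass, but here they are only half. Leaves hold much of their nitrogen in photosynthetic proteins, while hemp stems are largely fibre and woody core, so stems will be considerably lower even with ample feeding. Roots usually fall in between. Using rough estimates for the unmeasured tissues gives this picture:

| Tissue | Dry mass | Nitrogen concentration | Nitrogen content |
|---|---|---|---|
| Leaf | 50 g | 5% | 2.50 g |
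| Stem | 35 g | roughly 1–2% | 0.35–0.70 g |
| Root | 15 g | roughly 2–3% | 0.30–0.45 g |

The total is about 3.2–3.7 g per plant, or roughly 160–180 mg N per litre transpired. Reporting 250 mg/L would therefore overstate uptake by around 40–60%, enough to change a fertigation recipe. Duplicate combustion and the certified standard won't reveal this, because they only check the leaf measurement.

Since you will already have the stems and roots dried and weighed, grind and analyse them too. For each plant, multiply each tissue's mass by its nitrogen fraction, add the three amounts and divide by litres transpired. Subtract the nitrogen in the starting clones if they were a meaningful size.

With leaf analysis alone, you can report 125 mg of leaf nitrogen per litre transpired. Use roughly 170 mg N/L as a provisional whole-plant figure for planning, and replace it once the stem and root results are in.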